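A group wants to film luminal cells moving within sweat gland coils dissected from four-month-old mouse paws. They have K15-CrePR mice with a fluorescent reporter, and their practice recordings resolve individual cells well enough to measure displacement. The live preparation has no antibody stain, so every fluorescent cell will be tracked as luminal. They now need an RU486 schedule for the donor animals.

The usual choice is to induce shortly before dissection, but in adults this labels myoepithelial cells too, even with brief dosing.

Suppose a fraction f of tracked cells is myoepithelial. The measured mean speed is then (1 − f) × luminal speed + f × myoepithelial speed. Tracking more cells leaves that mixture intact, so f must approach zero. Because recombination permanently records promoter activity during dosing, the starting f depends on induction age. K15 appears luminal-selective while glands are forming, so the donors should be labeled then and aged afterward.

Give a piloted pup dose daily on postnatal days 5–9. On day 22, stain some littermates' paws for K8 and p63, and calculate f from confocal stacks as labeled myoepithelial cells divided by all labeled coil cells. If f is near zero and luminal labeling clearly exceeds vehicle levels, raise the rest to four months untreated, keeping separately housed vehicle litters to measure leak.

Labs disagree on this selectivity, so verify it against adult-induced mice carrying your reporter.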